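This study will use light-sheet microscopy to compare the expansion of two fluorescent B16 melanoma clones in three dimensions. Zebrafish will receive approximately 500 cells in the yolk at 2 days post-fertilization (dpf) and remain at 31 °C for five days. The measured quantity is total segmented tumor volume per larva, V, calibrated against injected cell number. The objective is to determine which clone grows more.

Comparing final volumes alone could mistake graft loss for slow growth. B16 can expand roughly 1.7-fold by day 3 (2.5-fold for tumor-repopulating cells) before dropping at 5 to 6 dpf. Dexamethasone prevents that loss, suggesting host immunity.

Because laboratories differ, and yolk grafts may also plateau or shrink despite growing elsewhere, we will first scan pilot yolk and perivitelline grafts daily. Any peak day will then be prespecified, with V(peak)/V(0) measuring growth and V(final)/V(peak) measuring persistence. Absent a peak, we will analyze V(final)/V(0).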